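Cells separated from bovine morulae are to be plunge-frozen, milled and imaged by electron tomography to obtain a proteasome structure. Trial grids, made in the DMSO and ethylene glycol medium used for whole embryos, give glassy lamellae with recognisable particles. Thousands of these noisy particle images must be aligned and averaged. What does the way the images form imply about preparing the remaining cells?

Lower the cryoprotectant stepwise and keep the last concentration that vitrifies reliably. To see why, write signal as proportional to protein scattering potential minus solvent scattering potential. Cryoprotectant narrows this difference, worsening alignment. Crystals, however, disappear at every concentration above a threshold, so their absence cannot locate the optimum. The optimum lies just above that threshold, which falls as specimens shrink and cool faster.

For separated 6/8-cell mouse blastomeres, 2.33% of each agent suffices and 1.75% fails, against 7.5% used for whole embryos. The bovine value is uncertain, so test above and below 2.33%.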